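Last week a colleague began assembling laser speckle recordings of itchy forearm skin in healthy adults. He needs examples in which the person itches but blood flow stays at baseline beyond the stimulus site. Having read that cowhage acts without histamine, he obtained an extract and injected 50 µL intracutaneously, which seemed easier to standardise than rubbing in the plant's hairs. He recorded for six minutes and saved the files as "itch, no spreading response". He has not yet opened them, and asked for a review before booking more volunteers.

Those labels are probably wrong. Cowhage is nearly flare-free only when applied as spicules. Injected extract tends to produce an axon-reflex flare roughly ten times larger in area, along with more pain. Widespread flare depends on mechano-insensitive C-fibres, and an injection probably reaches deeper endings that spicules miss. Acting without histamine does not prevent this, and a speckle camera will see it just as a Doppler scanner would.

He should measure the existing files before using them, and run further sessions as follows.

1. Replace the extract with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both largely spare those fibres. BAM8-22 can release mast-cell histamine and leave a small red spot, but remains suitable at this low dose. Avoid the much stronger solutions used to load spicules, and avoid chloroquine, which causes flare and pain when injected.
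2. Inject 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart. Include vehicle and histamine controls.
3. Image a field of about 4.5 × 4.8 cm at baseline and at 1.5 and 3.5 minutes.
4. Collect separate 0–10 ratings of itch and pain every 10 seconds for 6 minutes.
5. Multiply the number of pixels exceeding baseline noise by the pixel area, and keep the larger of the two post-injection values.
6. Start with about 1 cm² as the threshold for widespread flare. Check it against the controls on his own camera, since local responses can slightly exceed it.
7. Pilot each agent, dose and route before assigning labels, and review any trial with spreading flare or peak itch below 1.

The evidence is limited and comes from healthy adults. Extracts may also vary in potency, so he should trust his images over the name on the vial.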